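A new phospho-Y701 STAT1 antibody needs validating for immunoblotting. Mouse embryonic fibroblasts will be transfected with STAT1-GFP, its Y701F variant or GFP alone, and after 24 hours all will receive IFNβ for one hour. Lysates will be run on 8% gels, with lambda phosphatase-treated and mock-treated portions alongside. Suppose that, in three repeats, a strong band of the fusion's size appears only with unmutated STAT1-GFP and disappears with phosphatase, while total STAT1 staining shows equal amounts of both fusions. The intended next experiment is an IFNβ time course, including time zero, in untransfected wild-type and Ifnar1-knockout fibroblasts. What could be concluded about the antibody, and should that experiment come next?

Transfection does more than deliver the constructs. Plasmid DNA can provoke fibroblasts into making their own interferon, so STAT1 may be phosphorylated before any IFNβ is added. Does that matter here? It would confuse a claim about induction, but these comparisons only need phosphorylated protein to be present, whatever the stimulus. The time course uses untransfected cells, so the complication does not carry forward.

What else does the phosphatase step do? Warm incubation could allow proteolysis or dephosphorylation by the lysate's own enzymes, but the mock portion shares that handling and keeps its band. Lambda phosphatase also strips serines and threonines, so it cannot identify the site alone. Y701F supplies that information. Conversely, the substitution could destroy an epitope that has nothing to do with phosphate, but an antibody recognising such an epitope should still bind after phosphatase treatment. Each control covers the other's weakness.

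Could the mutation simply lower expression? Equal total STAT1 staining of the two fusions rules that out. Recognition of GFP is excluded too, since the mutant carries the same tag. The tag also moves the fusion to roughly 120 kDa, which an 8% gel separates comfortably from endogenous STAT1 at 84 and 91 kDa, so the native protein cannot account for the band.

Overexpression makes detection easier, leaving sensitivity at endogenous levels unproven by the fusion band. IFNβ also activates other STATs, and some cross-reaction near native STAT1 remains possible. These limit the claim, but do they justify a delay? The time course itself tests endogenous detection, with time zero showing the baseline and the knockout showing receptor dependence. It will not formally exclude another STAT, although an induced band of the right size, from an antibody already shown to need phosphate and Y701, would most reasonably be read as phospho-STAT1.

The three repeats would support the conclusion that the antibody recognises Y701-phosphorylated STAT1 on immunoblots, with no detectable binding to the unphosphorylated fusion under these conditions. The time course should come next, as planned.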